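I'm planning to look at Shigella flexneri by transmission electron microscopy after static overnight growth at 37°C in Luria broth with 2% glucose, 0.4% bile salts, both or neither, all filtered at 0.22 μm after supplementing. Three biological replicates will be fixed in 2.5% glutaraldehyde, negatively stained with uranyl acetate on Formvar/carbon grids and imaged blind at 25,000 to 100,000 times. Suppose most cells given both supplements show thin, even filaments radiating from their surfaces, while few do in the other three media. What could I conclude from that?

My first question is whether anything besides the bacteria could make filaments in only that medium. Uranyl acetate can precipitate with phosphate or bile salts, and filtering beforehand would not remove material formed later. Glucose fermentation also acidifies the culture, which could bring bile acids out of solution specifically when both supplements are present.

To explain my result, though, those deposits would have to be thin, uniform and anchored to most cells. I would expect mainly grains, clumps, needles or ribbons of varying width, lying on bare film as well. The bile-only samples also meet the same acidic stain, and the glucose-only samples also acidify, yet both show few filaments. Precipitation is therefore an unlikely explanation, and I can check the background in the images I already plan to take.

I also wonder about extracellular polysaccharide, which can dry into strands. That usually gives an uneven, branching web, so even filaments radiating from individual cells fit protein appendages much better. Flagella are unlikely because Shigella is ordinarily nonmotile, and they would be longer, wavy and roughly 20 nm wide, compared with roughly 2 to 8 nm for most fimbriae and curli.

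I would conclude that glucose and bile salts together promote the display of fimbria-like surface filaments on this strain during static growth at 37°C, while neither alone does so appreciably at these concentrations. I would report the proportion of filament-bearing cells in each culture and the filament widths. The images would not identify the protein, demonstrate adhesion, or show whether glucose acts directly or through acidification. Deleting candidate fimbrial or curli subunit genes, with complementation or immunogold labelling, would be my next step towards identifying them.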